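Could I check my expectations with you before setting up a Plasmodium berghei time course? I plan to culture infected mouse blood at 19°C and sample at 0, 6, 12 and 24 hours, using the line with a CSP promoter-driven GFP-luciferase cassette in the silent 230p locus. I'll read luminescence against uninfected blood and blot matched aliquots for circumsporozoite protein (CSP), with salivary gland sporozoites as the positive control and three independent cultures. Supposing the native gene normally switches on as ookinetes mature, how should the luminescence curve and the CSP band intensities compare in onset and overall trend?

At 19°C in ookinete medium, gametes form and fertilise within the first hour or so, retorts are developing by about 12 hours, and ookinetes mature at roughly 18–24 hours. That puts the switch late in your series.

The cassette sits away from the native gene, so could it keep different time? It would need 230p to override the promoter, but that is a neutral site, and stage-specific promoters generally keep their timing there. Differences in protein stability matter little too, because you are watching an initial rise, whereas they would mostly show after a gene shuts off. Luciferase is more sensitive than a blot, so it may cross its detection limit one sample earlier without having started earlier.

The two should therefore rise together. Expect background or nearly so at 0 and 6 hours, perhaps a little light with a faint or absent band at 12, and the strongest signal in both at 24 hours, with the band much weaker per parasite than in your sporozoite control.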